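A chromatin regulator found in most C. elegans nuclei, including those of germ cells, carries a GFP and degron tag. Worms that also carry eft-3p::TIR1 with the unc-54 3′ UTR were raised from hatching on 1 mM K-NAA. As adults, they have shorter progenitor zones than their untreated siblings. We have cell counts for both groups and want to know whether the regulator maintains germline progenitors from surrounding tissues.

A phenotype reflects protein loss wherever TIR1 is active. This nominally somatic driver can also strongly deplete germline protein, probably through weak expression there. Somatic and germline action could therefore give identical counts, and withholding auxin cannot separate them.

The missing quantity is the protein left in germ cells. Fluorescence equals background B plus a term proportional to protein. Animals with driver and germline marker but no tag give B. Tagged animals without TIR1 give the full signal R. For a test signal T, subtracting and dividing leaves:

Fraction remaining = (T − B)/(R − B).

Use the marker to find the gonad's middle plane, and average three distal regions at your experimental dose, duration and stage. Include untreated animals, since TIR1 can act without auxin.

Then separate the two causes by comparing sun-1p (germ line) with ges-1p (intestine) and lim-7p (sheath), measuring each likewise. Somatic action follows if somatic depletion shortens the zone while germline protein is preserved. Germline loss with eft-3p rests on one target, and other labs' results are mixed, so check your own.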